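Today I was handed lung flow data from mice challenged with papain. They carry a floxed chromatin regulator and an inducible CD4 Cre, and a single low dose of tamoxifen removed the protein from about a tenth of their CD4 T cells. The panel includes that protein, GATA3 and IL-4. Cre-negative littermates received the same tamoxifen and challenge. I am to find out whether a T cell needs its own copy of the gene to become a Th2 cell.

The usual approach is to compare deleted and undeleted cells within each mouse, and its flaw is that the undeleted cells can suffer from their neighbors' defect. Th2 cells make the IL-4 that drives further Th2 differentiation. When most cells lose a gene needed for that loop, the few that escape Cre may lack the signal and fail too. Equal phenotypes then cannot exclude an intrinsic requirement, and I would need mixed marrow chimeras with enough wild-type cells to restore the response.

Here, though, only a tenth of the cells are deleted. About 90% keep the gene and can supply IL-4, which is more than I would get from an equal-mix chimera made with an efficient Cre. The deleted cells already sit among competent neighbors, so I will use the ordinary comparison.

1. I will gate live single CD4+ T cells and split them by the targeted protein, using the littermates to define positive staining.
2. I will measure the GATA3+ IL-4+ frequency in each population, making sure the small deleted gate holds enough events.
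3. I will calculate the GATA3-high to GATA3-low ratio and IL-4 positivity within each of those gates, to separate differentiation from cytokine output.
4. I will confirm that the undeleted cells respond about as well as cells from the challenged littermates, as I expect them to.
5. I will compare deleted with undeleted cells using a paired test, with each mouse contributing one pair.
6. If the protein stain separates poorly, I will genotype sorted cells to verify the gates.

If deleted cells lag behind their responding neighbors, I will report an intrinsic defect. If both respond normally, I will report no detectable intrinsic requirement under this challenge. Neither conclusion calls for a transplant, so I can start on the files now.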